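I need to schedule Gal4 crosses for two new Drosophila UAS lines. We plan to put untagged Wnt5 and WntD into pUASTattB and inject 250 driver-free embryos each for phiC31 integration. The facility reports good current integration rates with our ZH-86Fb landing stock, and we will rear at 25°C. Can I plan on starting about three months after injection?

A poorly performing landing stock would be most people's concern, but the facility's rates answer that.

What makes me pause is trusting an undriven signalling gene to stay quiet, since a nominal zero can leave enough to act on a sensitive system. Software told to cancel a speaker's vowel variation can leave much of it in the playback, probably from tracking errors. In flies, untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can kill in this vector, probably through hsp70 leak. Those merit an insulated backbone and, with labs differing over Wg, a survival check.

That problem requires a product that is lethal at basal levels, however, and Wnt5 and WntD both give lines in standard pUASTattB. I'll keep the vector and batch size. At roughly two weeks per cross, three months covers finding founders, balancing and expanding, so I'll schedule the drivers for then.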